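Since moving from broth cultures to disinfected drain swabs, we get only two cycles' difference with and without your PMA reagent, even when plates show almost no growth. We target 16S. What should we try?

The likeliest explanation is that the disinfectant stops growth without making membranes permeable enough for PMA. Drains also hold many live organisms that won't grow on your plates but are counted by 16S. Alternatively, biofilm and debris may be consuming dye and blocking light.

To separate these, spike heat-killed cells into swab eluate and clean buffer, and test both with and without PMA using primers specific to the spike. A smaller shift in eluate means interference, so disperse clumps, wash and dilute the sample, then try 50 and 100 µM PMA, with 10 minutes in the dark and 15 to 20 minutes of light, mixing occasionally. Include live cells to check for signal loss.

If both shift well, test a culture killed with your disinfectant. A small shift there means PMA underestimates that kill, so rely on culture. Swab into neutralizer, since disinfectant carryover can suppress growth, and add R2A plates for seven days at room temperature.

Also check a blank swab extraction. If your PMA samples are within about three cycles of it, reagent 16S background is limiting the shift, and you need more biomass or a specific target. If your amplicon is under 200 bases, moving to around 400 should improve suppression.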